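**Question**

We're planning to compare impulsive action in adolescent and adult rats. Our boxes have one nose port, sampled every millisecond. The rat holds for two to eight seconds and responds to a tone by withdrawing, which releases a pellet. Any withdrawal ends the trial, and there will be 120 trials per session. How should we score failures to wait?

**Best answer**

With any hold-and-respond task, I first ask whether something more has to happen between the lapse and its detection. If so, lapses lacking that step get missed, much as sticky bacteria escape a settling test when they don't also form sinking clumps.

That matters when a rat must leave one port and enter another. It can withdraw and return, so counting only early arrivals loses most of its premature starts.

In your boxes, withdrawal is the whole response and ends the trial. There is no onward trip to cancel and no hold to resume, so every broken hold already counts.

Use the ordinary score, which is the number of trials ended before the tone divided by trials started. Calculate it for each rat at each scheduled delay, and compare the ages.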